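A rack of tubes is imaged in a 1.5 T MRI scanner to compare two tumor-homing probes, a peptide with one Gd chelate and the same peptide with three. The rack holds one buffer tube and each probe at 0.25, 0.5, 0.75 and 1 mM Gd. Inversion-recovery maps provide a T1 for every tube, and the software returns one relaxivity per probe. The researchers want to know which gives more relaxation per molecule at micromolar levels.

The tubes cover only a fourfold range, all well above the intended concentration.

Question 1: Why might the software's answer mislead?

It fits a line, which presumes constant relaxivity. Peptide self-association can slow tumbling and raise r1, perhaps twofold over two decades, although the size depends on field. A limited range can hide the curvature and overstate the dilute value, whichever instrument measures T1.

Question 2: How should the scan be repeated and analyzed?

Fill the rack with about eight concentrations per probe, from 0.02 to 2.5 mM assayed Gd. Include extra blanks and dilute tubes, because their rates differ only slightly. For each tube, find r1 = (1/T1 − 1/T1 of buffer)/c in mM⁻¹ s⁻¹, and inspect it against log c with error bars.

Question 3: What can then be reported?

Constant values justify one relaxivity. Rising values require the curve. Compare the most dilute reliable values after tripling that of the three-chelate probe. Both probes need this check, since the evidence is too thin to predict which peptides associate.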